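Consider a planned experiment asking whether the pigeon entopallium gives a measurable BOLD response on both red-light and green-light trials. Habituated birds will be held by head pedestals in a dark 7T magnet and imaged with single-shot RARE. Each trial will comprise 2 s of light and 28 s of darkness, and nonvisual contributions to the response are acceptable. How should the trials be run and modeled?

If eye video shows dozing, withhold water overnight with ethical approval, offer 0.2 ml for 1 s during every light, and model light and water as one event.

To see why, write the baseline-corrected signal for one color as y = aL + noise, where L is the light schedule convolved with the hemodynamic response. This treats every light as seen, yet habituated pigeons can lie with their eyes closed. Water is meant to counter that, an unproven benefit to confirm on camera.

The obvious objection is that drinking enlarges the noise. In this preparation, however, head motion and temporal signal-to-noise remain about what they are at rest.

Water does add a term, giving y = aL + bW + noise, where b covers drinking, reward and any interaction with light. Since the events always coincide, W is effectively L, so y = (a + b)L + noise. Regression recovers only the sum, even in the entopallium and even with jaw movements logged.

Collect five 30-trial runs, choose voxels from the first, fit the other four, and report a + b for each color as light plus water.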